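Inside a narrow silica capillary, dye-stained plasmid and lipid nanoparticles can pass the detector at the same moment. A method that separates free mRNA from the particles then shows no distinct free plasmid, and the DNA seems fully enclosed.

On a urea gel, intact guanine-rich DNA folded by leftover salt can keep pace with shorter, self-cleaved strands, so inactive sequences seem catalytic. Both methods sort by a single property, and both overstate the desired species when another matches it.

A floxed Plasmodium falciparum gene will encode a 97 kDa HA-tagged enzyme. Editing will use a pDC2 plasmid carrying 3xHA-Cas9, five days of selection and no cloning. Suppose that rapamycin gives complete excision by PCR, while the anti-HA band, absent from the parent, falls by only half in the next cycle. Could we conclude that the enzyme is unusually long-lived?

This inference also gives everything at one position a single identity.

| Case | Expected species | Fellow traveller | False reading |
|---|---|---|---|
| Capillary | Loaded particles | Free plasmid | All DNA is enclosed |
| Urea gel | Cut DNA | Folded DNA | The DNA is catalytic |
| Blot | Enzyme | Presumed Cas9 fragment | The enzyme persists |

Tagged Cas9 can continue to be expressed after selection, giving bands near 168 and 95 kDa, neither found in the parent. An equally bright, unresolved fragment would turn total loss into an apparent halving, so longevity is not established. Unlike folded DNA, a fragment really is that size, and heating will not move it.

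Rerun stage-matched DMSO and rapamycin samples on a longer gel, beside the parent and a line with the same Cas9 as its only HA protein. That line must display the 168 kDa band. A band that it shares, unaffected by rapamycin, probably comes from Cas9 and should be excluded. Judge depletion from the band absent in both controls, or use an enzyme-specific antibody if they still overlap.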